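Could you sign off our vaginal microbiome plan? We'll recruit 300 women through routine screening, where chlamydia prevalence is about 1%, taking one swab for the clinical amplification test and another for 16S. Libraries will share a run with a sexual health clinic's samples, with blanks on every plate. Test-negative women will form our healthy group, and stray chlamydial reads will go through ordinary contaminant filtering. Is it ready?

I paused over the diagnostic having the final word on a different swab. A test can miss an infection, probably when too little is collected, and where most women are infected those misses can approach a tenth of the negatives. Chlamydial reads may then be mostly real, and warrant separate qPCR and relabelling.

That depends on there being plenty of infections to miss. You expect about three in the entire study. At 95% sensitivity and near-perfect specificity, only about one negative woman in 2,000 would be infected, so your healthy group will most likely contain none. Scattered reads are better explained by contamination, particularly on a shared run. Keep the diagnostic labels, filter as planned, and go ahead.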